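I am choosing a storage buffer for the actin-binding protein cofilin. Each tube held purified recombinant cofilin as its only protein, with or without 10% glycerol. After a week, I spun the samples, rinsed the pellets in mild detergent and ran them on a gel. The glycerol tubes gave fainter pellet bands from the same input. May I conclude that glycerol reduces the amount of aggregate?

Yes, for aggregates large enough to sediment. In tissue, a gently washed cofilin pellet can consist largely of functional protein attached to actin filaments, so you would need harsher washes shown to remove actin and keep a known aggregate. Your tubes contain only cofilin, which leaves it no filaments to ride down on. Go ahead and divide pellet signal by input signal, keeping both within the stain's linear range. Compare that fraction across independently prepared tubes, and favor glycerol if it is consistently lower.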